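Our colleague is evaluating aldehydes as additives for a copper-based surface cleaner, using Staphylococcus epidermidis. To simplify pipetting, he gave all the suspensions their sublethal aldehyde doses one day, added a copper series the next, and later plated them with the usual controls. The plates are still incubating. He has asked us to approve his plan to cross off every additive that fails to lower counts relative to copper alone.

Do not cross anything off yet. An aldehyde that protects beforehand may sensitize when added with copper, as methylglyoxal appears to do in Mycobacterium tuberculosis. Para-hydroxybenzaldehyde seems to behave the other way around, so switching everything to simultaneous dosing is also unreliable. Those protective effects remain unquantified, and this species needs its own test.

Repeat with both timings in parallel, each with controls of equal age. Score each copper dose as log10(combination / additive only) − log10(copper only / untreated). Retain additives with reproducibly negative scores, noting the schedule. A premixed cleaner needs one that works simultaneously.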